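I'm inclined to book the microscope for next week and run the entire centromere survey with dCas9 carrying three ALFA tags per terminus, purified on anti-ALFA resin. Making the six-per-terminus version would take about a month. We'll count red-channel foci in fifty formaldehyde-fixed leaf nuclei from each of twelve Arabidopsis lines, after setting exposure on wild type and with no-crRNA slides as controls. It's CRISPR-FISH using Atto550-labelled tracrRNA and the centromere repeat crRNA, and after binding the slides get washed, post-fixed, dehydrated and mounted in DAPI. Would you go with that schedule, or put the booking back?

The red signal starts on the tracrRNA, so that is the molecule I want to keep track of. It anneals to the crRNA, the duplex loads into dCas9, and the complex binds the centromeric repeat. Each bound complex brings the same Atto550 label whether the protein carries six ALFA tags in total or twelve. More tags could brighten a signal detected with fluorescent anti-ALFA nanobodies, but there is no such step here.

The tags do matter at purification, where several copies can hold the protein tightly on the resin and reduce recovery. Doubling them would, if anything, make that worse. Any elution peptide carried into the preparation has no detection reagent to compete for. Terminal tags might conceivably hinder guide loading or DNA binding, but dCas9 generally tolerates terminal fusions, and longer ones would be no remedy.

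On the slide, labelled RNA could stick to nuclei without being targeted, which the no-crRNA controls will reveal. Properly bound complexes could be lost during processing, but post-fixation comes before dehydration and should hold them in place, and Atto550 tolerates that treatment. Formaldehyde can limit access to chromatin, though the repeat occurs in thousands of copies per centromere, leaving a generous margin for counting spots. Chlorophyll is a possible source of red background, but ethanol removes much of it and the control slides show what remains.

At the counting stage, neighbouring centromeres can merge, and endoreduplicated leaf nuclei can show altered numbers of foci. The result is therefore a count of resolvable centromeric signals, and extra tags would not change that. Setting exposure on wild type gives the twelve lines a common reference, and it also means you will see whether the staining works before imaging all six hundred nuclei. A separate pilot would mostly repeat that first part of the session.

I can find no step at which the month of construction would improve your measurement. Book the microscope for next week and run the survey with the three-per-terminus protein.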